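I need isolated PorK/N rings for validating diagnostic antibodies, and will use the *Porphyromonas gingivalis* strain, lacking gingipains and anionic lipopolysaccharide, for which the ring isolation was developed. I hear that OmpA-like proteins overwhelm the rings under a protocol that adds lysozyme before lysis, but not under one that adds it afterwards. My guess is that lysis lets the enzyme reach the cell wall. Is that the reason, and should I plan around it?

The effect is real in this strain, so yes, I should plan around it. My explanation is only a possibility, since the warm wash in detergent, salt and EDTA might be what removes the contaminants. Just moving the lysozyme could therefore miss the useful part, whereas the full sequence works in either case. For my antigen, I will lyse with detergent, clarify, pellet at high speed, and digest that pellet with 0.5 mg/mL lysozyme for 15 min at 37 °C in buffered 1% dodecyl maltoside, 500 mM NaCl and 5 mM EDTA. I will then pellet again before running the gradient.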